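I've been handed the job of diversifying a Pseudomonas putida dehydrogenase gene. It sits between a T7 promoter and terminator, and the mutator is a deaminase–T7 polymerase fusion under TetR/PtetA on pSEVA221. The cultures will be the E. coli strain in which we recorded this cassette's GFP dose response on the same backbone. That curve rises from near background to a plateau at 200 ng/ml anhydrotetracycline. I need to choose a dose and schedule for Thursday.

When would I distrust this switch? It can be almost fully on without inducer after a move into P. putida, low copy number notwithstanding. In an EM42 derivative, I would expect about 1-fold induction. That evidence is thin and labs get mixed results, with some same-named designs switching properly, so anyone making that move should check their exact plasmid with GFP.

But only my target gene comes from Pseudomonas. The cells are E. coli, and our curve already covers this strain, cassette and backbone. I can use it as it stands.

I'll grow the starter without inducer, split it, and give one half 200 ng/ml in early exponential phase. The other half will be the usual uninduced control, and I'll run a polymerase-only culture alongside. I'll sample at addition and after each passage, then sequence the target and the region past the terminator to decide when to stop. If the mutation load is too high, I'll shorten the exposure or choose a lower dose from the curve. Thursday can go ahead.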